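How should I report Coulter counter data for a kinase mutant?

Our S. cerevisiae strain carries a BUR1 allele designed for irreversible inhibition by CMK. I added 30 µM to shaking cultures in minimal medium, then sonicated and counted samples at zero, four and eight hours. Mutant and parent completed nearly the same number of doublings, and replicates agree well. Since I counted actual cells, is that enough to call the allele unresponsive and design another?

Keep the allele until you have tested it on agar containing CMK. Your counts may be accurate and still miss the response. After a single addition in liquid, Bur1 substrate phosphorylation drops within 15 minutes but partly returns by 60–90 minutes, so most of the divisions you counted could have followed recovery. On plates, growth can remain blocked for days. The suspected reason, still unproven, is that cultures replace the kinase while running short of free inhibitor, whereas sparse cells on agar have plenty.

1. Let molten YPD agar cool, then add 10 mM CMK in DMSO at 1:1,000 for a final 10 µM. Pour 0.1% DMSO plates too.
2. Use your counter to bring mutant and parent to equal densities. Spot threefold dilutions next to each other on both media, extending the series until colonies are separate.
3. Keep the plates at 30°C and take pictures daily until the controls have clear colonies, usually on day two or three.
4. Record colony size and the last dilution showing growth. Judge each strain against itself on DMSO, since the mutations alone can weaken the kinase. Bur1 is essential, so a working allele gives little or no growth on CMK while the parent is unaffected. If the answer is borderline, vary the concentration in the agar.
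5. Give a log-phase culture 20 µM CMK and immunoblot samples from before treatment and 15 minutes after, adding later points through 90 minutes. Probe Rpb1 linker phosphorylation, which reports Bur1 more specifically than serine 2 of the C-terminal repeats.
6. If you still need prolonged inhibition in flasks, try dosing both strains every 20–30 minutes and verify it by blot. Support for this schedule is only qualitative.

Not every lab sees the same behavior, and the evidence extends to just three kinases with this one inhibitor. Setting your plates and blots beside your counts will show whether it applies to you.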